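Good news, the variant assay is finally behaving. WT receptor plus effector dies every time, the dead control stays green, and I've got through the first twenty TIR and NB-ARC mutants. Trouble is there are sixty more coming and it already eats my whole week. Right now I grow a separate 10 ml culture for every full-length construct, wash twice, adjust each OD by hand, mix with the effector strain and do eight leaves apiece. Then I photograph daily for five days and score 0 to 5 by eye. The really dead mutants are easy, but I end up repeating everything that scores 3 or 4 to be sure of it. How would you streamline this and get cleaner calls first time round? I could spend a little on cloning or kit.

I'd switch to small cultures and one measured readout at a less saturating dose. Your 3s and 4s are probably near the assay's ceiling, where leaf variation swamps real differences.

Titrate wild type once, from OD 0.02 to 0.4, with effector fixed and empty vector balancing the total. Choose the dose and day giving about half to two-thirds of maximal death, and check that a few of your known intermediates separate.

Grow 2 ml cultures in 24-well deep blocks from glycerol stocks. Spin once, skip the washes, resuspend in infiltration buffer and read diluted ODs in a plate reader calibrated against your cuvettes. Let a spreadsheet calculate volumes to add to one effector master mix.

Put four mutants plus both controls on each leaf, rotating positions across six plants. Twenty mutants then take thirty leaves, and you finish in three batches.

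Replace daily photographs with one red fluorescence scan if you can borrow a suitable imager, since dying tissue fluoresces under green excitation. Otherwise, buy a pocket conductivity meter for leaf-disc leakage. Scale each value between that leaf's controls, fix your cutoffs beforehand, and confirm apparent defects together in one final run with blots.

If your wild-type TIR domain kills on its own, clone the TIR mutants that still give death into that fragment too, since the overexpressed full-length receptor can hide defects. Express it without effector and score at about three days. Reproducible loss in either format, with normal protein, counts as impaired. The fragment might flag changes the plant tolerates, so include a neutral variant if you have one. NB-ARC mutants stay full-length.

I'd spend on blocks and a multichannel pipette first, then those fragments. Putting effector and receptor on one T-DNA saves mixing, but costs you independent dosing and is only worthwhile if the sixty aren't built yet.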